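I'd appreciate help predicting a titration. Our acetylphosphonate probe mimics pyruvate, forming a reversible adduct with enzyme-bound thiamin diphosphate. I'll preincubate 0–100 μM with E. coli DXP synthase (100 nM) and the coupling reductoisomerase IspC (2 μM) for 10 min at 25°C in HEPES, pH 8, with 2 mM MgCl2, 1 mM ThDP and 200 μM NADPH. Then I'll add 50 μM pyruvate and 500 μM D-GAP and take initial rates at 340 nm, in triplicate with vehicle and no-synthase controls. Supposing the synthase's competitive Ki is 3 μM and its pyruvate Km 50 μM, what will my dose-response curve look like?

For competitive inhibition, IC50 = Ki(1 + [S]/Km), so with pyruvate at its Km you should get about 6 μM. That is far above the 100 nM synthase, making probe depletion negligible.

Because the signal comes from IspC, inhibiting that enzyme could masquerade as inhibiting the synthase, and IspC is the target of another phosphonate, fosmidomycin. However, fosmidomycin binds tightly by combining its phosphonate with a suitably spaced, metal-chelating hydroxamate. Your pyruvate mimic lacks that arrangement and owes its potency to reacting with ThDP, which IspC does not use. IspC is also in twentyfold excess, so it would have to lose most of its activity to limit the rate, and demand on it falls as the synthase is inhibited. Weak binding would not appreciably move the curve.

Expect a normal descending sigmoid against log probe concentration, with a Hill slope near one. Activity relative to vehicle should be roughly 86% at 1 μM, 50% at 6 μM, 17% at 30 μM and 6% at 100 μM, reflecting inhibition of the synthase.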